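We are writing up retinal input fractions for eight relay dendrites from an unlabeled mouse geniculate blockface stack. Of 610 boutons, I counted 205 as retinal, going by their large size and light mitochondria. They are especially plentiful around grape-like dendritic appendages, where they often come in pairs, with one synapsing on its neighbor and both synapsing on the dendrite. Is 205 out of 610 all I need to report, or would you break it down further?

The pairs in which one bouton synapses on its neighbor look like triads, and the receiving partner is probably not retinal. In a triad, that position belongs to an F2 bouton, a terminal of an interneuron's dendrite. It can be as large as its retinal partner and have similarly light mitochondria, so your 205 may be too high. Blockface resolution may hide its flattened vesicles and symmetric synapses.

First, reopen all 610 boutons and class their mitochondria as pale, dark, ambiguous or absent, using several sections in a row. Admit small boutons too, as your size rule may have missed some retinal ones. Those with no mitochondria still belong in the denominator. Check their parent axons, which usually have dark ones.

Second, and most important, survey the complete membrane of each pale or ambiguous bouton, starting with the pairs. Move any that both gives and receives synapses into the F2 category, regardless of appearance.

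Third, trace what remains. Reaching a dendrite that has presynaptic sites points to an interneuron, whereas reaching an axon with uniformly pale mitochondria favors the retina. Anything that leaves the stack too soon or stays unclear is unresolved. Afterward, confirm that no triad still has one retinal call synapsing on another.

Fourth, replace your single figure with a putative retinal fraction of R/610 to (R+U)/610, where R is the number that passed and U the number unresolved. Explain that this reflects uncertain identity and leaves out sampling error. State how many pale boutons turned out to be F2. Do break it down, by branch order and by X-like dendrites with triads versus Y-like dendrites with adherent junctions and no triads. Expect the largest revision on the former.

Other groups' experience is mixed, so ask someone to judge your confirmed interneuron terminals blind and see how many look retinal. If you must submit before screening, give the pale count and say that these putative retinal boutons may include interneuron dendritic terminals.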